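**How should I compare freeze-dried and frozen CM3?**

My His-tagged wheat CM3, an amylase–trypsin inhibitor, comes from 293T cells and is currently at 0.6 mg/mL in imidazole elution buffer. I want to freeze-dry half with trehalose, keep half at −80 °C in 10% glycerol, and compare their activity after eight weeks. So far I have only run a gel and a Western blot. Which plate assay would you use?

Most people would order α-amylase or trypsin, but recombinant CM3 can leave both uninhibited even when fresh. Use α-glucosidase, which has the best support for 293T-derived CM3. That support is narrow, so before freezing, check that your protein inhibits dose-dependently, acarbose inhibits, and a mock purification does not.

Your imidazole, trehalose and glycerol can all interfere, so exchange every sample into the same phosphate buffer before assaying and remeasure its concentration.

Incubate 50 µL of each dilution with 50 µL of yeast α-glucosidase (about 0.1 U/mL in 100 mM phosphate, pH 6.8) for 10–15 minutes at 37 °C. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside, staying near or below Km, and collect linear slopes at 405 nm over 20 minutes. Subtract no-enzyme slopes and calculate I = 1 − (sample slope / buffer slope).

Each condition retains 100 × IC50(fresh) / IC50(stored) percent. If you cannot reach half inhibition, use 100 × I(stored) / I(fresh) at one roughly proportional dose. If fresh protein fails, try a different α-glucosidase before blaming your preparation.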